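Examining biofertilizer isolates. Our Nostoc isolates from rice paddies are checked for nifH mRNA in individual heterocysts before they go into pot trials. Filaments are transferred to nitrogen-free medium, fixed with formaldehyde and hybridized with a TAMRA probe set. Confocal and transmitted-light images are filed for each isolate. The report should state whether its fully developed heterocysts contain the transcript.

A bright cell requires both transcript and probe entry. In Anabaena, labeling lapses about a day after nitrogen removal and returns by about two days, apparently as the envelope ages. This is not established for our isolates, so chart each one.

1. Harvest at 16, 20, 24, 36 and 48 hours, completing the series regardless of blanks. One dark sample cannot show that older cells will be dark.
2. Hold fixed material in 70% ethanol for one hour at room temperature, 3–5 hours at 4°C, then one hour at room temperature. The expected timing assumes this long treatment.
3. Assign stages before viewing TAMRA. A thick-walled, pigment-poor cell is mature even when brightly labeled, and should not be logged as a new proheterocyst.
4. Score against unprobed cells at the same stage, since autofluorescence varies with development.
5. Follow up negatives with a ribosomal RNA probe and nifH RT-qPCR to separate failed entry from absent message.
6. Give the proportion positive per stage and time, because recovery may involve only some aging cells.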